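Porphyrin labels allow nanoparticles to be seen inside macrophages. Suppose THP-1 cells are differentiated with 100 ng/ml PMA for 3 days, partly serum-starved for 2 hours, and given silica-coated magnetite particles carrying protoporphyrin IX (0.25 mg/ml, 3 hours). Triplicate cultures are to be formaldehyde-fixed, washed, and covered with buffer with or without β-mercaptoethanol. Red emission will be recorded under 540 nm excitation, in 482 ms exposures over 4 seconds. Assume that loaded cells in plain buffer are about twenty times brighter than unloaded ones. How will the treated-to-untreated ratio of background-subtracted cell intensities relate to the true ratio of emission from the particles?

Your comparison borrows a method built for ordinary dye-labelled cells, which relies on the label dominating the signal and on detected light being proportional to emission. It's worth checking whether porphyrin on magnetite meets those conditions.

Subtracting a cell-free background leaves autofluorescence in, and mercaptoethanol could alter it. But it supplies only about one part in twenty of your untreated signal. If the true particle ratio is R and autofluorescence changes by a factor a, you measure roughly (19R + a)/20. Even doubling autofluorescence adds only 0.05, and faking a 50% enhancement would take an elevenfold rise. That is implausible for a thiol that doesn't itself absorb or fluoresce at these wavelengths.

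Unlike a dilute dye, magnetite absorbs visible light, so particle clusters will screen some excitation and emission. However, both groups are loaded identically and fixed before treatment, and the silica-coated cores should stay intact. That attenuation should therefore cancel in your ratio.

Protoporphyrin also photobleaches, and the thiol may change how quickly. That would be a real change in particle emission, so it just means your ratio describes the chosen exposure window. Compare matching frames, using the first if you want initial brightness.

Your measured ratio should therefore track the true emission ratio closely, assuming unsaturated images. With unchanged autofluorescence, it will be pulled towards one by about 5% of the difference, so a true 2.0 reads about 1.95 and a true 0.5 about 0.53. Any substantial change can reasonably be attributed to the particles.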